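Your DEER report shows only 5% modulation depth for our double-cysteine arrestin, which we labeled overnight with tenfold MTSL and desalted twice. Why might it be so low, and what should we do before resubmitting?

My best bet is that few molecules carry two intact labels. A well-labeled pair typically gives roughly 20 to 40% depth at Q band, depending on the pulses. In order of likelihood:

1. Residual reductant consumed the MTSL or removed the label. Desalt before labeling, and keep DTT, mercaptoethanol and TCEP out of all subsequent buffers.
2. The cysteines were oxidized, or one is poorly accessible. Reduce freshly, and move any site that still labels poorly as a single mutant.
3. Free label remains, diluting the paired signal. This is less likely after two desalts, but SEC will remove it.

To distinguish these, get an intact mass without reductant, looking for 184 Da per label, and a room-temperature CW spectrum. Spin counting gives labeling efficiency, while three sharp lines suggest free label.

For the next batch, reduce with 5 mM DTT for 30 minutes, desalt thoroughly, and immediately add tenfold fresh MTSL per cysteine at pH 7 to 7.5. Label overnight at 4 °C, then run SEC. Aim for at least 1.6 spins per protein, and flash freeze at 50 to 100 µM in deuterated buffer with 20% deuterated glycerol.

If labeling is already good, request a standard to check the pump pulse, and a longer trace in case the distance exceeds the measured window.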